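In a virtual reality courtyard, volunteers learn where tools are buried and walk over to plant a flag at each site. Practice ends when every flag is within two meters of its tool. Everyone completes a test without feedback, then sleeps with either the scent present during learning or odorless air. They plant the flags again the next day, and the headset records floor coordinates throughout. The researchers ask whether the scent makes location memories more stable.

Question 1. Suppose a flag stands 1.2 meters east of its tool before sleep and 1.2 meters north afterward. What does change in error miss?

It registers zero despite a shift of about 1.7 meters. Error ignores direction, so statistically controlling for the earlier error cannot reveal the shift either.

Question 2. What should the groups be compared on, and why?

Forgiving practice leaves each volunteer with personal, slightly inaccurate sites, which the scent presumably reactivates. Calculate the gap between each tool's two flags, sqrt((x2 − x1)² + (y2 − y1)²). After removing likely first-test guesses and matching on initial error, average the gaps per volunteer and compare groups. Smaller gaps with scent indicate stabilization.

Question 3. What role remains for distance from the tool?

Always report it, because a consistent volunteer may be consistently wrong, and the gap's greater sensitivity is not established. Before comparing groups, check that most volunteers' second flags lie nearer, on average, to their first flags than to the tools. If they do not, make distance from the tool primary.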